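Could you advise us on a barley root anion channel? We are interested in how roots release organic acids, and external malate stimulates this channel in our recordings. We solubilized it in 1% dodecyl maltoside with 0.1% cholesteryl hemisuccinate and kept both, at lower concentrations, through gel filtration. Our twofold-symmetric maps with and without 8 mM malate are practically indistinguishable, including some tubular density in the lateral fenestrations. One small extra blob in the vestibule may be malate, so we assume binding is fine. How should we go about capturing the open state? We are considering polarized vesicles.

Hold off on the vesicles until you have imaged protein made without cholesteryl hemisuccinate (CHS). Its sterol can settle in a fenestration while its succinate takes malate's place on arginines, which seems to favor lipid-plugged channels. Micelles concentrate CHS enough that millimolar malate may lose, and a blob in the vestibule does not show that the activating sites are free. Here is my plan, in which the second and third steps count most.

1. Revisit the tubular densities. See whether any has a sterol shape and a head group contacting candidate malate-binding residues.

2. Drop CHS from every buffer, beginning with solubilization, as bound material may survive later washes. Dodecyl maltoside extraction followed by exchange into lauryl maltose neopentyl glycol (LMNG) can work. Preserve your other conditions, split the batch, and add malate to one half. The other half shows what the new preparation does by itself.

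3. Release the twofold symmetry and classify with a mask over the pore and fenestrations. Work equally hard on every dataset, including the originals. Score plugs and side-chain positions, since unplugging may affect only a minority of particles and move the backbone by roughly 1 Å.

4. Assign leftover densities. LMNG tails run to about ten carbons, so 16–18 points toward phospholipid. Tandem mass spectrometry of a lipid extract tells you which lipids are there, but cannot place them.

5. Profile each pore twice, with lipids included and deleted, against the roughly 1.8 Å radius of bare chloride. A bottleneck that vanishes on deletion is a plug.

6. Mutate the proposed contacts and patch the mutants. Simulate wide classes under voltage before calling them conductive, as further rearrangement may be needed.

The idea rests on site overlap in just one channel, and whether lipids gate channels this way in living membranes is unsettled. Meanwhile, describe your result as no detectable ligand-dependent conformational change in the presence of CHS. Return to the vesicles if CHS removal makes no difference.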